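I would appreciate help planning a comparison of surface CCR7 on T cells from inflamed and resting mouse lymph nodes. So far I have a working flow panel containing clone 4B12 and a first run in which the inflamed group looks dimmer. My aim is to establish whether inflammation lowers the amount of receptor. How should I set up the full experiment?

Plan two aliquots per animal, because extra CCL19 in inflamed tissue can block 4B12 without any receptor being lost. Keeping cells cold, mock-treat one and strip the other with ice-cold 0.2 M acetic acid containing 0.5 M NaCl. Promptly add excess cold buffered medium, wash twice, and stain both identically. A deficit that disappears because the inflamed samples brighten points to masking. This has not held in every lab, so test it on resting cells preloaded with CCL19 on ice. Try 15–60 seconds of acid, and adopt the briefest exposure that recovers staining without damage.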